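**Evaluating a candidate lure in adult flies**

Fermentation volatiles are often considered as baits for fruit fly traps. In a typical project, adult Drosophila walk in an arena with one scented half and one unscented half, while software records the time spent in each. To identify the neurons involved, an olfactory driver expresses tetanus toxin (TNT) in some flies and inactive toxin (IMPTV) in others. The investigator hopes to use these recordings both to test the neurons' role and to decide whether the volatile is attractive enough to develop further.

Such scores arise from the odor's appeal combined with the condition of the flies responding to it, and both groups here express a foreign protein in their sensory neurons. IMPTV cannot cleave synaptobrevin, yet it can reduce attraction to a level between normal and silenced. Indirect toxicity is a suspected but unproven explanation. Judging the lure by IMPTV flies could lead you to discard a useful compound, so judge it in flies expressing neither toxin.

1. **Prepare the baseline.** Use flies carrying UAS-TNT and the driver's empty landing site, in a background matching the other groups.
2. **Select the dose in those flies.** Test a range, since attraction can peak at low doses and very high doses can make neutral compounds attractive.
3. **Run the groups together.** Include baseline, IMPTV and TNT flies, plus driver-only flies to detect GAL4 effects.
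4. **Score each arena as one replicate.** Preference is (scented time − unscented time)/total time. Label the three main means B, I and T, respectively.
5. **Estimate all three differences with Tukey intervals.** B − T gives the whole deficit, and B − I gives the part arising without cleavage. Given comparable expression, I − T gives the further loss from synaptic block.
6. **Read the pattern.** If B − I is small with a narrow interval and both groups exceed T, silencing explains the deficit. Mere nonsignificance does not show that B and I are equivalent. If I is intermediate, some loss may be nonspecific. If I and T are equally depressed, the loss cannot be assigned to silencing.
7. **Follow up.** When I is low, test UAS-IMPTV without the driver. A deficit there suggests the insertion, leaky expression or background. Confirm the neurons' role with another silencer.

Base the decision about the lure on B. IMPTV does not always impair flies, and no fixed correction converts I into B. Without B, state that normal attraction is unmeasured and may be higher, and do not call the lure weak.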